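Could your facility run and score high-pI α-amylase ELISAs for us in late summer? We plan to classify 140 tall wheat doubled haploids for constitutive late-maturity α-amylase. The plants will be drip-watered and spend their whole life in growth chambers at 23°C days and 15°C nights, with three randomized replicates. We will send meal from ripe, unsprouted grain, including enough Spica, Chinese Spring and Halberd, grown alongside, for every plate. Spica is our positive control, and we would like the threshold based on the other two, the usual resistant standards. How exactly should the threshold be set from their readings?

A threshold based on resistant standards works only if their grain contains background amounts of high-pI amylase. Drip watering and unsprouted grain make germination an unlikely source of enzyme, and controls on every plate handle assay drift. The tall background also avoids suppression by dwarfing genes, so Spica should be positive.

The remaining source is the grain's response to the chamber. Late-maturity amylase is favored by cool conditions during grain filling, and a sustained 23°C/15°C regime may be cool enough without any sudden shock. That suits the purpose, since constitutive expression is what susceptible tall lines show unshocked. The question is whether anything here would also induce the resistant standards.

That part rests on a small amount of experimental evidence. Chinese Spring and Halberd can turn positive when warm growth is followed by a cool shock, raising the threshold and letting susceptible lines pass, but they remain suitable negatives without a shock. These plants spend their whole life at 23°C/15°C, so that sequence never occurs, and the late summer assay date has no bearing on it. Findings differ between labs, so their baseline should still be confirmed in this run.

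Keep the growing regime and both standards as proposed. Send meal from each biological replicate separately, giving six negative samples to run on every plate. Average the duplicate wells for each sample, take the log of its optical density, and set that plate's threshold at the mean of the six values plus three sample standard deviations. Repeated wells do not count as extra replicates.

Check that both standards read low and that Spica clearly exceeds the threshold, since this convention needs local validation. With each line's three replicates on one plate, classify it as positive when its mean log reading lies above that limit.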